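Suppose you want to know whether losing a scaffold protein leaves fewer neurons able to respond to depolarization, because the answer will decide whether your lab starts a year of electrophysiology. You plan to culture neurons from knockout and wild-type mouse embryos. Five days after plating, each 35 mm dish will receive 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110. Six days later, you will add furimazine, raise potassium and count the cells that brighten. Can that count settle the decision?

Six days of Orange CaMBI 110 expression at that dose is what should catch your eye. These cultures are full of fluorescent puncta by day 5, and a punctate neuron is faint in bioluminescence and fails to respond. We can't yet say why it fails, but you can see what it does to your count. You would score it as a nonresponder in either genotype, and any imbalance in puncta between your dishes could pass for a phenotype.

So build the comparison on BRIC, with diphenylterazine at 100 µM. The same expression protocol gives you bigger responses and no puncta.

What if you are tied to the orange sensor? Then image both genotypes four days after adding virus, using 100 µM furimazine and roughly 30 mM final potassium. Look at fluorescence first and strike out the punctate neurons while you are still blind to their responses. Divide diffuse responders by all diffuse cells, and give each genotype's excluded fraction alongside.

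With a year's work at stake and nothing plated yet, switch to BRIC.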